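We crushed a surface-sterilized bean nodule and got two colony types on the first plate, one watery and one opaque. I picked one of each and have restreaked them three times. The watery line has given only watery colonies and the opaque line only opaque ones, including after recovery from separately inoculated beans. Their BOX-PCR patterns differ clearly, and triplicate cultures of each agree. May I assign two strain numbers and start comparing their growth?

Yes, go ahead with both. The troublesome case is a single colony that repeatedly produces both types, which can mean that two organisms are clinging together and need hard vortexing with deoxycholate to part them. Each of your lines has bred true since the first pick, so ordinary streaking has already separated them, as their reproducible fingerprints confirm. Finding two strains in one nodule is unremarkable, and no detergent treatment is needed. Number them, note their shared origin, freeze a stock of each and run replicated growth curves under the same conditions.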